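A yeast geneticist naturally assumes that cells gaining little volume before committing to division have hurried the decision. Yet gain reflects growth rate as well as time, so slow growers look hasty.

Similarly, drug pairs whose targets lie near toxicity genes in a protein network seem risky. Yet synergistic pairs without safety warnings often lie nearer, possibly because numerous or central targets are near everything. Each score admits more than one explanation.

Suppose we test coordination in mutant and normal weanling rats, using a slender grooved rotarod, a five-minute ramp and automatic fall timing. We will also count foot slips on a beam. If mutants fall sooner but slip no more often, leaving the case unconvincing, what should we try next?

When two quantities feed one score, a difference in either gets attributed to the advertised one.

| Score | Read as | Other input |
|---|---|---|
| Volume gain | Waiting time | Growth rate |
| Closeness | Risk | Possibly centrality |
| Fall time | Coordination | Clinging |

Normal rats might merely ride the rod longer, making mutants seem clumsy. This can happen in mice, but in rats it is a suspicion to check.

Don't stop trials at the first passive rotation, which could discard a real difference in holding on. Record that time, the fall time and the rotation count in each trial. If rats hardly rotate, clinging isn't the explanation. If groups diverge before rotating, coordination remains a candidate. If they diverge only afterwards, investigate grip and motivation.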